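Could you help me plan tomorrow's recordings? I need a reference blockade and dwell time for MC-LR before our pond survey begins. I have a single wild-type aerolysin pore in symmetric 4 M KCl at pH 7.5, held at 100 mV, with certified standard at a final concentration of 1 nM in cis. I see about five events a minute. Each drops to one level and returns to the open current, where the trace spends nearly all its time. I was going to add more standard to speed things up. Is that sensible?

Yes, add more. Sparse events can mislead with aerolysin, because it captures microcystins efficiently and holds them for a long time. Micromolar MC-LR, or just 50 nM MC-LY or MC-LW, can cause two-level blockades that fail to clear, and then the remedy is dilution. But you have 1 nM MC-LR and a pore that is nearly always open. It is simply waiting for molecules.

1. Record a buffer blank with a fresh pore and note the open current, I₀.

2. Add MC-LR to cis to a final concentration of 50 nM and mix. For a final chamber volume of 1 mL, that takes 5 µL of a 10 µM stock. This is an ordinary working concentration, and there is no need to exceed it.

3. Stay at 100 mV, which also suits MC-RR and MC-YR. If the survey will include MC-LF, MC-LY or MC-LW, record the whole reference set at 160 mV instead.

4. Look over the raw trace as usual to confirm that events still have one level and return to baseline.

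5. Collect more than 500 events, using at least three pores. A rate below one per second is fine, so let the recording run as long as it needs. Set the event finder to accept dwell times up to 10 seconds.

6. Convert each blocked current, I, to a percentage blockade with 100 × (I₀ − I)/I₀. Fit a Gaussian to the histogram, expecting a peak between 40 and 60%. Fit the dwell times with an exponential.

7. Report both values with the voltage and buffer. Use blockade as your main identifier, since the dwell times of different congeners overlap.

When the pond samples arrive, filter them at 0.2 µm and dissolve solid KCl to 4 M. Peaks can shift slightly in natural water, so confirm each assignment by spiking with your standard.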